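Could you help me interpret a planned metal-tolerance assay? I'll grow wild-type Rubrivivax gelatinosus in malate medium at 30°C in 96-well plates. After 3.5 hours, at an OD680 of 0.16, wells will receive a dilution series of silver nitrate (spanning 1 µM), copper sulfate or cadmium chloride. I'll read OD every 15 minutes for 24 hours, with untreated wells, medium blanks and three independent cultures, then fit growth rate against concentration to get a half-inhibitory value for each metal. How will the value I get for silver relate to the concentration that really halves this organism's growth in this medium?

The fit assumes that the concentration added is the concentration the cells experience throughout growth, so the first comparison is between the supply of silver and the culture's capacity to bind it. An OD of 0.16 represents roughly 0.05–0.1 g of dry cells per litre, or more if read over a short plate light path. At roughly 50–100 µmol of thiol per gram, that gives about 3–10 µM of potential high-affinity sites, against 1 µM silver. Even if only a fraction is accessible, the cells can take up much of the dose. Copper and cadmium usually inhibit at tens to hundreds of micromolar or above, where the same capacity matters much less.

Timing compounds this. Binding probably takes minutes, whereas doubling takes hours, and silver is supplied only once. Dead cells continue to hold it, while survivors make new binding sites. Wells near the threshold are therefore likely to pause and then grow at nearly the control rate, while slightly higher doses prevent growth entirely. A fit to maximum growth rate would largely miss the pause and locate the dose at which recovery fails.

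Chloride and other medium components also lower free silver, but that is legitimately part of tolerance in this medium. Depletion by cells is different because it changes with the amount of culture dosed, and three cultures at the same OD will all reproduce the same bias.

The fitted value will probably overestimate the maintained concentration that halves growth, plausibly severalfold, although the factor needs measuring. It should be reported as a nominal value for a single dose at OD680 0.16. Repeating the series at tenfold and hundredfold lower densities, with lag and rate analysed separately, should shift it downward, and any plateau at low density will be the better estimate.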